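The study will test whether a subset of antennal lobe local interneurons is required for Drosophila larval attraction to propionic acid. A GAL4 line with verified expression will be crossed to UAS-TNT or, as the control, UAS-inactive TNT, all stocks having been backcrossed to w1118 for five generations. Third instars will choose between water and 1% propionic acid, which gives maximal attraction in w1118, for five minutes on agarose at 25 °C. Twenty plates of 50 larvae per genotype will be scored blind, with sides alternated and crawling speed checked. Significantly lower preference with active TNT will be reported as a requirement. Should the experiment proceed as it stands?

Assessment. The claim rests on a lower preference score, so the design must separate silenced interneurons from other causes of fewer larvae reaching the acid. Sluggish movement is an obvious candidate in a five-minute test, but crawling speed is being measured. Alternated sides and blind scoring deal with arena and observer bias, and twenty plates give reasonable replication with the plate as the unit.

The stimulus also bears on interpretation. A maximally attractive concentration could conceal a modest contribution, particularly from neurons that adjust gain. That would limit the meaning of a negative result, but only a reduction is to be reported as a requirement. Propionic acid may also be tasted as it dissolves into the agarose, yet both genotypes meet the same plate and the claim concerns attraction, whichever senses contribute. A dilution series is therefore unnecessary.

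The remaining question is where the toxin acts. Verified GAL4 expression establishes where the driver works, but says nothing about transcription from the UAS insertion without it. Tetanus toxin light chain is an enzyme, so slight leak in sensory or central neurons can cleave enough synaptobrevin to alter behaviour. Equivalent leak of the inactive form would be harmless. The planned comparison could therefore show weaker attraction with normal crawling even if the targeted interneurons were irrelevant. Backcrossing evens out most of the background, but cannot remove leak or an effect of the insertion site, since both travel with the transgene. This is only a risk, though it would produce exactly the result designated as proof.

The experiment should proceed with one addition: UAS-TNT crossed to w1118, giving larvae with one undriven copy, run alongside the others with the same replication. A requirement will be reported only if preference with driven active toxin falls significantly below both this group and the inactive control. The undriven larvae will more likely than not behave normally, but confident attribution to the interneurons depends on showing it.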